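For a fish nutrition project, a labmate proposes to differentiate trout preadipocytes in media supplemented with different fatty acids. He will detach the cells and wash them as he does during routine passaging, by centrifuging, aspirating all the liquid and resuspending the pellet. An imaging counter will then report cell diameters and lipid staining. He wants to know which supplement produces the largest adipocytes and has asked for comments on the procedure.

The aspiration step needs checking first, because it assumes that all the adipocytes sink. Among mammalian cultures, some do pellet, including six-day induced OP9, while others, including human marrow stromal cultures, yield floating adipocytes. Nobody knows why they differ, and those examples do not settle the behaviour of trout cells. If his largest cells rise, he will remove the very cells he hopes to compare.

For every supplement, he should put aside a thoroughly mixed aliquot and give a small sample his normal spin. He should then search the surface, supernatant and pellet for lipid-rich cells with nuclei, using both size and droplet appearance to judge maturity. Counts and diameters from the unspun aliquot will show whether the wash loses cells, particularly large ones. Simply switching to skimming would replace one untested assumption with another.

He can keep his routine wash wherever the pellet accounts for the adipocytes. Wherever they float, he should collect and wash that layer before aspirating, and if they occupy both fractions, he should measure both.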